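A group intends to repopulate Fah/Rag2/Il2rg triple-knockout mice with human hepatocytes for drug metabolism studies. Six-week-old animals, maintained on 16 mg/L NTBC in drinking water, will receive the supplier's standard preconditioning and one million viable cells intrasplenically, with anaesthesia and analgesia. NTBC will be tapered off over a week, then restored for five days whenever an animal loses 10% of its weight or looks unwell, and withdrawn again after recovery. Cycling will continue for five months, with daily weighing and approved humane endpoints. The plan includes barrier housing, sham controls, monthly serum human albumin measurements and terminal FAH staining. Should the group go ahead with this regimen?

Repopulation in these mice depends on injuring the host liver enough to favour donor cells while keeping the animal alive. Without NTBC, Fah-deficient hepatocytes accumulate toxic fumarylacetoacetate, whereas human hepatocytes have FAH and can expand to replace them. One concern is therefore that too much drug would remove the selection. However, 16 mg/L is a conventional maintenance concentration, and the regimen withdraws it completely. Residual protection may delay the first round of injury, but because restoration follows the animal's condition, each withdrawal lasts until selection has had a chance to act. Five-day rescues should pause that pressure without undoing established engraftment.

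The opposite risk is liver failure before the graft can support the mouse. Daily weighing, rescue at 10% weight loss or any sign of illness, and humane endpoints address this directly, although some losses remain possible. Rejection by T, B and NK cells is prevented by the Rag2 and Il2rg knockouts, and barrier housing addresses the resulting susceptibility to infection. One million viable cells delivered through the spleen after preconditioning is an ordinary dose for mice of this age, and five months is a reasonable period for expansion.

Engraftment will vary with the donor cells and between animals, which matters because residual mouse hepatocytes also metabolize drugs. Monthly human albumin measurements will show which animals are becoming highly repopulated, and terminal FAH staining will confirm the extent, since the host hepatocytes lack the protein. Sham animals provide the background for both readouts and show the effects of surgery and cycling alone. Poor engraftment would thus be recognized through measurements already in the plan.

The regimen provides sustained selection, timely rescue and suitable measures of success, and the group should go ahead with it unchanged.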